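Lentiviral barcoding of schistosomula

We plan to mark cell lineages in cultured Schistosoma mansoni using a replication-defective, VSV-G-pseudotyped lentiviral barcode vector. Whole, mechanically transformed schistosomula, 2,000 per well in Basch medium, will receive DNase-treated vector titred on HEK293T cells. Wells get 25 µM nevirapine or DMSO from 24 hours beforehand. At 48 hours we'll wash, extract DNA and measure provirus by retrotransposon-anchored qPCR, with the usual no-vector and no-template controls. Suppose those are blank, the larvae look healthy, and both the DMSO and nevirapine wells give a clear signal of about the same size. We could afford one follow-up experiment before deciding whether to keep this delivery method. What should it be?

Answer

It depends on what an unchanged signal can tell you here. Nevirapine inhibits HIV-1 reverse transcriptase directly and needs no metabolic activation, so with an ordinary HIV-1 packaging system, 25 µM should be ample. However, that assumes it reaches the enzyme. A whole schistosomulum has a syncytial tegument and drug efflux machinery, and you don't know the internal concentration. Failed inhibition could therefore accompany real transduction. Testing the drug on HEK293T cells wouldn't resolve that, and another inhibitor could leave the same ambiguity.

Could the signal arise without integration? Yes, because vector preparations contain transfer plasmid, some of which can survive DNase and stay on washed larvae. In a nested anchored assay, the vector primer can copy that template linearly, and the inner qPCR detects it whether or not a retrotransposon was adjacent. Neither of your blanks contains this material. Omitting the anchor primers would estimate that background, but would spend your only experiment without showing whether you can mark lineages.

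That matters because the HEK293T titre describes entry into exposed, dividing cells. In your larvae, the particles meet the tegument first, while the proliferating stem cells lie beneath it. Even authentic integration might be confined to nuclei that never divide. Healthy appearance argues against gross toxicity, but says nothing about access to those stem cells.

I would spend the money on sequencing integration junctions from transduced larvae cultured for a couple of weeks under conditions supporting cell proliferation. Use randomly sheared DNA and ligation-mediated PCR. Viral LTR ends joined to schistosome sequence establish integration regardless of nevirapine, and one insertion recovered with several distinct shear points indicates that the marked cell divided. Include untreated larval DNA spiked with the vector preparation and transfer plasmid to measure artificial joins.

Keep the method if you find expanded insertions clearly above that background. I'm confident such a result would justify continuing, though poor access to dividing cells remains a substantial risk.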